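An amyloid researcher would naturally assume that whatever disappears under an inhibitor of fibril-surface assembly was made on fibrils. Yet one such inhibitor also disarms protein clusters after they form, including those built from free protein, so their origin gets misread.

I've also been reading about nifedipine. It's meant to shut calcium channels, but can raise calcium in lung fibroblasts, possibly through a receptor that senses the ion. That can imitate or conceal block. Each drug's apparent effect includes an action nobody intended.

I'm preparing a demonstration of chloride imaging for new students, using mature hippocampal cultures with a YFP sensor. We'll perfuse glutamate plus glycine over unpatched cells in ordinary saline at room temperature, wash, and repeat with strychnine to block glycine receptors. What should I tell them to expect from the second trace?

Promising a smaller response assumes that strychnine has just one consequence. But open glycine receptors also hold the voltage down. Without that shunt, glutamate depolarizes further, probably pushing chloride through other pathways. This is my unintended action, though it follows from hitting the proper target, so a cleaner drug wouldn't cure it. As with nifedipine, the ion can move the wrong way. The response may nearly double, and the students will blame acid quenching.

I'll tell them that shutting one chloride route can increase the total coming in. Before we discuss pH, we'll repeat the pair in gluconate saline containing about 8 mM chloride, which should remove the increase if it's influx. I'll also record the mixture, strychnine and both in current clamp, expecting the largest depolarization with both.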